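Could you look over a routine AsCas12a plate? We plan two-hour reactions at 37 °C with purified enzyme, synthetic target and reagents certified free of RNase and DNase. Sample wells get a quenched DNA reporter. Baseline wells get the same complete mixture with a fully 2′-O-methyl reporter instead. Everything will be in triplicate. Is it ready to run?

Stray nucleases are the usual worry, but your purified, certified reagents make them unlikely. I am less comfortable that your zero depends on a resistance you haven't measured. Treatments that suppress a reaction often leave a remainder, which a sensitive detector displays. Retinal physiologists meet this when a standard blocking cocktail leaves some darkness signalling alive, probably through incompletely blocked receptors, and the surviving response can be credited to another pathway.

Your baseline wells contain active enzyme, with only the methyl groups holding it back. If they fall short, the baseline will climb, you will underestimate activity, and clean reagents will look dirty.

The related LbCas12a can cut fully 2′-O-methyl and fully phosphorothioate reporters. Locked nucleic acid (LNA) protects completely, but only when it occupies every position. Findings differ between laboratories, and for AsCas12a this is only a suspicion, so run a pilot. Follow your control, an all-LNA version and plain DNA, each at 200 nM, with and without target for three hours. The control you keep should track its no-target trace while DNA brightens, and should show no fragments on a denaturing gel.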